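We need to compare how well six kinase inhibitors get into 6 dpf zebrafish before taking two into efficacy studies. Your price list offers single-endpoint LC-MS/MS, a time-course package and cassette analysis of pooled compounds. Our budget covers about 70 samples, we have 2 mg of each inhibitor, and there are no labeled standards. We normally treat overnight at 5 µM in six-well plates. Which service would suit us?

I would choose the time-course package, dosing each inhibitor separately. Larval levels can peak early and then fall even in a constant bath, possibly as clearance increases, so one overnight measurement could misrank your compounds. This does not happen with every compound or in every lab, so check each inhibitor by comparing its early and overnight levels.

1. Use 54 samples for six inhibitors at 1 hour, 4 hours and your usual overnight endpoint, with three replicate wells each. Pool 10 to 15 larvae from 3 mL per well, and stagger dosing so that all are collected at 6 dpf.

2. Use 12 samples for the starting and final bath of each inhibitor, mixed immediately with an equal volume of acetonitrile. These help distinguish poor uptake from compound lost to plastic or degradation.

3. Use the last four for two untreated pools and two pools dipped briefly in a mixture of all six, to estimate surface carryover. Send spare untreated larvae for calibration, and confirm whether calibrators count toward your total.

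Your 2 mg is ample, since at a molecular weight of 500 the nine wells need under 0.1 mg. Make 5 mM stocks in DMSO and dilute 1,000-fold into buffered medium. First try a few larvae overnight at 5 µM, and lower the dose of anything that precipitates or causes toxicity. At collection, count the larvae, rinse three times quickly in cold medium, drain and freeze.

Labeled standards are unnecessary for this comparison. Calibration curves for each inhibitor in larval homogenate, with one generic internal standard, will do. Have them cover tissue levels well below and above the bath concentration, since uptake varies widely.

Single-endpoint analysis is the better buy if you care only about the overnight level and want to save samples for the efficacy study. Cassette analysis can stretch the budget if extracts are pooled after separate dosing, provided the compounds are distinguishable and still measurable after dilution. Avoid dosing them together for ranking, because kinase inhibitors often affect each other's metabolism and efflux.

Take forward the two tolerated compounds with the best sustained levels relative to their cellular potency, since the highest accumulator may simply be the most tightly bound in tissue.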